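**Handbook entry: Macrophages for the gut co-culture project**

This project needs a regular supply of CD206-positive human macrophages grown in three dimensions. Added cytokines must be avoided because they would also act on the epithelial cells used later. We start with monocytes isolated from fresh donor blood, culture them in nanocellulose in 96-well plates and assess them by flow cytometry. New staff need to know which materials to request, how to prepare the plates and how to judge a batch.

Use phosphorylated wood nanofibrils at 0.5%, and dilute them as little as possible. Ordinary anionic gel is usually carboxylated and can cost you half your positive fraction. Sulfated gel is weaker again, because induction depends on which charged group is present.

1. **Confirm the specification.** Request about 0.84 mmol/g phosphate, since the label "anionic" does not identify the chemistry.
2. **Sterilize the gel.** Autoclave it at 121°C for 15 minutes.
3. **Add salts.** Mix 200 µL of 10× PBS into 3.8 mL of gel. Use a positive-displacement pipette, which handles viscous material accurately.
4. **Add cells.** Mix in 200 µL of concentrated monocytes, with density settled in a pilot. Small additions keep solids near 0.45%.
5. **Fill the wells.** Dispense 40–50 µL and overlay to 200 µL total. Use serum-free MammoCult with 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin. Heparin usually comes from animals, so validate a substitute if animal-free culture is required.
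6. **Set up controls.** Donors vary, so each needs unstimulated and M-CSF/IL-4 wells. When comparing gels, adjust solids to match storage modulus at 37°C, because equal concentrations differ in stiffness.
7. **Feed the cultures.** Add 100 µL of medium on day three.
8. **Assess survival.** Combine dead-cell staining with metabolic readouts, as ATP may fall to a third of the level on plastic without extra death. Measure viability directly on day six, which early readings cannot establish.
9. **Score CD206 on day six.** Report both frequency and intensity. Most cells should be positive, but verify every new supply, because the evidence rests on few donors and one phosphorylated material.
10. **Check suitability.** Expect no CD163 and more IL-1β than on plastic, so these cells may not replace conventional M2a macrophages. Any claim of CD206-mediated uptake needs a competition control, since staining does not demonstrate function.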